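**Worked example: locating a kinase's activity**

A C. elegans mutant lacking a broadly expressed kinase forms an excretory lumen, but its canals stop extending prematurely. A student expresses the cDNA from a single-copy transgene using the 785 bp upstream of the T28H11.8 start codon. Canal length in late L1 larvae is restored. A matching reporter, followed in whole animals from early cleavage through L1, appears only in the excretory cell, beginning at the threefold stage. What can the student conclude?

A rescue locates gene activity only as precisely as the promoter restricts expression while the gene is acting. Difficulty arises with promoters such as pgp-12 and glt-3, which are described as excretory-specific but also label other tissues in embryos. When one of those rescues an early canal defect, another tissue may have contributed.

This student used the T28H11.8 fragment and followed its reporter through every stage up to scoring. No other cell showed expression, so the ordinary interpretation applies. The fragment's fairly late onset would have made a failed rescue ambiguous, but it does not weaken a successful one.

The analysis proceeds in the standard way. Measure canal length as a fraction of body length in stage-matched wild-type, mutant and rescued larvae, with genotypes concealed. Compare the groups and present the reporter images alongside the measurements, describing expression as undetected elsewhere.

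The student can conclude that kinase expression in the excretory cell is sufficient to restore extension, which supports a cell-autonomous role. No replacement driver is needed.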